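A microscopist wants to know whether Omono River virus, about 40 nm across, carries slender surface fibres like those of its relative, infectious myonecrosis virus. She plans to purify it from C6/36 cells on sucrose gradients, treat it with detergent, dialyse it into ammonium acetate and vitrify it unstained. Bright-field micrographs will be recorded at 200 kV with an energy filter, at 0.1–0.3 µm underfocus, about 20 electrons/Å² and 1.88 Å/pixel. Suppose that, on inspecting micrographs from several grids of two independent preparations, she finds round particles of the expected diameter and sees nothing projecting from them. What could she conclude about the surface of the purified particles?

She could conclude only that no projections are visible under these conditions. The purified particles may still carry slender fibres.

The deciding question is whether her images would show a fibre if one were there. Unstained protein in ice is seen mainly by phase contrast, which, without a phase plate, depends on defocus. At 200 kV and only 0.1–0.3 µm underfocus, features several nanometres across are transferred at roughly a tenth to a fifth of the maximum contrast. A massive 40 nm capsid may remain faintly visible, but a thin fibre would be lost in the noise at 20 electrons/Å². The energy filter cannot make up that deficit, and additional grids and preparations all share it.

She should repeat the imaging at about 2–4 µm underfocus or with a phase plate, and examine negatively stained particles, ideally alongside a fibre-bearing virus as a positive control. Averaging many particles could reveal ordered fibre bases. To extend any conclusion to the native virus, she should also examine particles before detergent treatment, which might remove fibres.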